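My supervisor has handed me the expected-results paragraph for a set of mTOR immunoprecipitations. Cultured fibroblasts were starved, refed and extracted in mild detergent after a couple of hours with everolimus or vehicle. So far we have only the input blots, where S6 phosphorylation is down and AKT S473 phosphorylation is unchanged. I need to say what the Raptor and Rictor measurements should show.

I am tempted to write that only Raptor will decline, but that would be predicting binding from signaling. The beads tell me what stays attached through extraction, and everolimus can reduce that for Rictor within two hours while AKT stays phosphorylated. I will predict that both partners fall below vehicle. Each gets divided by precipitated mTOR and then by its vehicle ratio, with Rictor treated as an outcome. I will claim only reduced recoverable association. Support across cells and detergents is thin, so I will check ours with a reciprocal pull-down.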